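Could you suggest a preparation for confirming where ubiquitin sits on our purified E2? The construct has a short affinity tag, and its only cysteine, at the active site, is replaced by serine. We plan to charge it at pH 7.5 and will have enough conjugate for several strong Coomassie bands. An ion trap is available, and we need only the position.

Whenever a breakable link must pass through sample preparation, I ask whether anything is being written off too early, since even partial survival can give a signal. With abundant wild-type E2, the overlooked survivor is the cysteine thioester. It can remain identifiable after boiling and in-gel digestion, so people who expect only oxyesters can miss a site.

Your construct has no cysteine to overlook, and a plentiful serine conjugate is just the material on which the conventional workflow succeeds. Some ester may be lost, but locating it doesn't require full recovery.

Run a nonreducing gel, skip alkylation, and digest the band overnight with trypsin in 50 mM ammonium bicarbonate. Search for 114.0429 Da on serine, threonine and lysine, and require fragments that pinpoint the residue, with no matching signal in uncharged enzyme.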